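## An NM tracer can hide a Sup35 mutant's defect

In yeast carrying strong [PSI+], deleting Sup35 residues 98–111 (ΔRPR) slightly enlarges its SDS-resistant aggregates. That difference from wild type disappears when each strain also expresses a matching HA-tagged prion-domain fragment (NM), even as a single copy from the native promoter. Relying on this tracer would lead you to score the mutant's aggregates as normal.

The ΔRPR fragment, which lacks the folded C domain, binds more chaperones than its full-length counterpart. This may compensate for a fragmentation defect, but that link isn't established. The shorter subunit could instead change aggregate mass, packing or growth directly. The advice below holds either way.

## Measure size untagged, and tag full-length protein

1. Compare wild type and mutant without any tracer by semi-denaturing agarose electrophoresis (SDD-AGE), at matched Sup35 levels. Base size claims on this pair.

2. If the shift is small, grow those strains in 3 mM guanidine hydrochloride for 12 hours, wash it out and count heritable seeds during recovery. This reveals a ΔRPR defect that steady-state counts miss.

3. If you need a tag, integrate full-length Sup35 with three HA epitopes between the M and C domains, matching each strain's allele. This tracer preserves the ΔRPR shift and reveals reduced binding of Hsp104, Ssa1 and Sis1. It is still an extra copy, so confirm that it reproduces your tracer-free result.

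4. Normalize bound chaperone to aggregated Sup35, because ΔRPR leaves more protein soluble. A workable estimate is the fraction that enters an SDS gel after heating at 100°C but not at 53°C.

## Checking a fragment you want to keep

Run wild type and mutant, each with and without the matching fragment, on one SDD-AGE gel with anti-Sup35 detection. Repeat with independent cultures. If the difference consistently keeps its direction and approximate size, keep the fragment for size comparisons. Otherwise, switch to a full-length tag. Without a reproducible tracer-free shift, the check cannot clear the fragment. It detects size masking, but neither explains it nor validates binding measurements.

## When NM is the right tracer

Masking is known for this one deletion, with strong [PSI+] in the 74-D694 background. Whether it extends to other variants, backgrounds, proteins or tags isn't established. The repeat-expansion mutant R2E1 keeps its smaller aggregates with the fragment, while the repeat-deletion mutant R1-5 has no shift to mask. The fragment still detects altered Hsp104 binding in both. NM is also appropriate when it is itself your subject and you limit conclusions to fragment-containing material.

For any new mutant, measure size without a tracer first, and choose a full-length tag by default.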